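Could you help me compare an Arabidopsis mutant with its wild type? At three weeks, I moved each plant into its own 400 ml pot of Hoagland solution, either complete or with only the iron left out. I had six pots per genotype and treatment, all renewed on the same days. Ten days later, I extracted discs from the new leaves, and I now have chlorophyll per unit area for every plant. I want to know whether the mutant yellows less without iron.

The usual approach is to compare chlorophyll losses directly, which can mislead if one genotype was more crowded. Plants sharing solution each get less manganese and zinc, metals that appear to worsen yellowing during iron starvation, so crowding can pass for tolerance. Your plants each had 400 ml with both metals at full strength, so go ahead.

Fit a two-way analysis of variance with genotype, iron supply and their interaction, using pots as replicates. Report the interaction and its confidence interval, which estimate how much less chlorophyll the mutant loses.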